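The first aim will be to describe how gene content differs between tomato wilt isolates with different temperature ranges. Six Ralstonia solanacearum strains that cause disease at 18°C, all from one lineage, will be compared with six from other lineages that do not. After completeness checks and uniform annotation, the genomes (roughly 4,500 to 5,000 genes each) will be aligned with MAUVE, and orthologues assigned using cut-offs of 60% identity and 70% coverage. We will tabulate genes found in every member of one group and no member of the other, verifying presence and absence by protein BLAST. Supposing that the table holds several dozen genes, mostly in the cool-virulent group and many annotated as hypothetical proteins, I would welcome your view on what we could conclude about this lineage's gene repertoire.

You could conclude that this lineage carries a distinctive set of genes, shared by all six sampled members and absent from the comparison strains, many of unknown function.

Could screening thousands of genes produce such a list by chance? A gene must occur in exactly six strains to qualify, and if scattered randomly it would match your split only once in 462 times. Even several hundred such genes would give roughly one match, far short of several dozen. Shared ancestry readily explains the pattern, and that is what you aim to describe. Completeness checks, uniform annotation and BLAST verification support the absences. Whether any of these genes contributes to disease at 18°C is a separate question.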